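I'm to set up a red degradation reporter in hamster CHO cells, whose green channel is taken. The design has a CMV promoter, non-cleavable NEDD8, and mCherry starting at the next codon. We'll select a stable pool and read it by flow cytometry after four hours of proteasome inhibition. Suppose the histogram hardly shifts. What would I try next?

Before raising the dose, I should ask what I'm counting. Light is standing in for protein, and it comes from a domain pressed against another. A tag has to fold and mature before it shines, and a close neighbour can interfere. Molecules can then pile up unseen.

Here the neighbour is NEDD8, which leaves EGFP nearly dark in mammalian cells when joined directly to its N-terminus, probably through that kind of interference. For mCherry this is only a suspicion, but if it holds, I could discard a working inhibitor or dismiss the proteasome wrongly.

So I'd next build a version with an eight-residue spacer, which restores EGFP's fluorescence while preserving rapid degradation. I'd force both versions to accumulate in our CHO cells with the ubiquitin E1 inhibitor MLN7243, at 10 µM for three hours, and split the samples between flow and a linear-range blot. Dividing the fluorescence gain by the band gain gives a brightness to compare with a known fluorescent, destabilized mCherry on the same blot. If even the spaced version is severalfold dimmer, I'll try another spacer or measure by blotting.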